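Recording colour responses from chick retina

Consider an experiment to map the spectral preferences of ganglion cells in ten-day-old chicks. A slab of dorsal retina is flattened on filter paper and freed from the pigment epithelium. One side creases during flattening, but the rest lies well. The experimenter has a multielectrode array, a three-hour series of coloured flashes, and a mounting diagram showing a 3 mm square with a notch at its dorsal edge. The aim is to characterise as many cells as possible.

The piece should be rounded and cut entirely from tissue that has never folded, even if it then covers fewer electrodes. In bird retina, a small injury can start spreading depression, a wave of depolarisation that travels a few millimetres per minute and can suppress responses across the whole piece. Corners tend to trigger it, even in raised magnesium, so the notched square puts every cell at risk.

Working under infrared light in oxygenated, high-magnesium Ringer, cut a piece 2–3 mm across, or smaller if the crease requires it. Round every corner before transfer and record orientation in a sketch. Carry the piece on a spoon, steadying its margin with forceps, then trim off the gripped tissue in a smooth curve. Mount it ganglion-cell-side down, allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

The advice on shape rests on practical observation, and its separate benefit is unquantified. Check each preparation for stable flash responses and watch for an advancing milky front. If one appears, inspect its origin for a corner, fold or grip mark.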